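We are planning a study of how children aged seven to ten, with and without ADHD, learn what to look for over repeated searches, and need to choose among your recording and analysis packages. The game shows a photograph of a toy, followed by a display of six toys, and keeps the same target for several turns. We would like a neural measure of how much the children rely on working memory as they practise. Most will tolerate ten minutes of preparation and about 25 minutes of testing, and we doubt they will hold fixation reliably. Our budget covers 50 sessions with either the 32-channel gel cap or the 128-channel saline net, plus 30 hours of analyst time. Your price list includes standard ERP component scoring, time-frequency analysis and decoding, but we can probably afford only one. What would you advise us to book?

I'd book the 128-channel saline net with standard ERP scoring. The net can usually be fitted in about ten minutes, whereas gel often takes twenty or more. Gel gives cleaner signals, but is only preferable if your children can tolerate the wait.

Make your main measure the late slow wave to the toy photograph, presented centrally. Simple shapes evoke a late positive component (LPC) that declines with repetition, but photographs can evoke a frontocentral negativity that shrinks, so rising voltage need not mean growing memory load. The contralateral delay activity is more specific to memory storage, but needs steady fixation and more trials than you can collect. Time-frequency analysis and decoding are riskier uses of 30 analyst hours.

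Aim for about 36 runs of six turns, at roughly five seconds per turn, leaving time for breaks. Use a new toy for each run, and allow at least a second between photograph onset and search so that searching eye movements fall outside your measurement. Provisionally score signed mean amplitude around Cz at 475 to 700 ms against averaged mastoids, comparing turn 1, turn 2 and turns 3 to 6. Score the earlier N2 and N400 separately. The slow wave may also reflect familiarity and attention, so interpret it alongside speed and accuracy.

Use four sessions to pilot the window and trial loss, including children with ADHD. Children may differ from adults, so check polarity and scalp maps, collapsed across turns, before naming the component and fixing the sites. That leaves 23 per group before exclusions, enough to detect only large group differences.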